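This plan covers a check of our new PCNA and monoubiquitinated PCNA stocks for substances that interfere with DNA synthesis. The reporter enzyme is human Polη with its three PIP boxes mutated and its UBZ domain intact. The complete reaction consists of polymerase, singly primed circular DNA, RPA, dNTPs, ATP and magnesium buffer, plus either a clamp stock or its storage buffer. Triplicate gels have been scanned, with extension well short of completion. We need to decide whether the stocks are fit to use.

Both clamps inhibit this mutant when RFC loads them onto RPA-coated primed DNA, apparently by obstructing the primer end. These reactions contain no RFC, and PCNA cannot thread itself onto a circle, so the usual expectation of unchanged extension applies.

We will measure the fraction of primers extended past a fixed length and divide each stock's value by the buffer value. A ratio of one, within replicate scatter, passes this check. A reproducible decrease will be investigated as possible interference from the stock, such as carried-over salt.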